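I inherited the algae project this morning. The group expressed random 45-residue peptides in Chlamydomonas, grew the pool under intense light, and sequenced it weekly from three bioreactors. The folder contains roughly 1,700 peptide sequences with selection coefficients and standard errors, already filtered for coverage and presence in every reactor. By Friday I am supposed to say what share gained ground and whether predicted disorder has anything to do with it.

What is my denominator? Using 1,700 assumes 1,700 separate draws, yet this library was amplified and grown before it was split. Any mutants made along the way would have entered all three reactors alongside their parents, so the filters tell me nothing about independence. A single family could be a fifth of my table. If it happened to be disordered and successful, I would report a confident trend resting on one original insert. I can't know without looking.

I'll start with a histogram of pairwise residue mismatches, including flanks, and use edit distance for unequal lengths. Strangers should sit near 42 and relatives near zero. Then I'll sweep single-linkage cutoffs, take one from the stable stretch, and see which families hold the apparent winners.

Each family gets one vote, cast by its member with the largest 1/SE². Choosing its top performer would bias the vote upward. The share rising significantly and its interval will both come from those votes. For disorder, I'll fit family as a random effect, then recheck with representatives alone. Friday's summary must say that this covers detectable families only.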